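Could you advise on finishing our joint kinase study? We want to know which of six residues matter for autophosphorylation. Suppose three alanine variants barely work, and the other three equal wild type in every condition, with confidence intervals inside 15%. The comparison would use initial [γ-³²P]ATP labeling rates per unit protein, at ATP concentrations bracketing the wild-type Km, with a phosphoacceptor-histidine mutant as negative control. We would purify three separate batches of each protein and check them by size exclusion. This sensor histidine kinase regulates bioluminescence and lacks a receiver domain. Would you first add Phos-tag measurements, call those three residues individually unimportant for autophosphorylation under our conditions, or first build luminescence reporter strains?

The confidence intervals confine any effect of the three active variants to about 15%, whereas the other three lose nearly all activity. The assay thus has the range to see important residues and the precision to exclude even a modest contribution. Three separate purifications put batch variation into that comparison, and size exclusion makes gross aggregation or altered assembly an unlikely source of distortion.

A false match could arise if labeling had reached a plateau, since fast and slow enzymes can finish at the same level, but you are measuring initial rates. Saturating ATP could conceal weaker nucleotide binding, but your concentrations bracket the Km. At the Km, doubling that constant would cut the rate by a third, and at lower ATP the loss would approach half, both well outside your intervals. Offsetting changes in turnover and Km could match wild type at one concentration, but hardly across the range. Background labeling could compress differences if it were large, yet the phosphoacceptor mutant measures it, and the nearly inactive variants indicate that it is small beside the wild-type signal. With no receiver domain, there is also no internal aspartate to drain the label or contribute a second signal.

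Phos-tag would report the fraction of protein phosphorylated. That is useful for questions about occupancy, but it is unlikely to resolve rate differences finer than 15%, especially with a labile phosphohistidine. Luminescence lies several steps downstream and combines expression, phosphotransfer, phosphatase activity and transcriptional control. Reporter strains would take weeks, and even a clear phenotype would not overturn the measured autophosphorylation rates. Redundancy between residues, or a role in another signaling state, remains possible, but your wording already allows for both by specifying individual residues and your conditions.

Given those results, I would call the three residues individually unimportant for autophosphorylation under your conditions, report the 15% bound as the measure of that statement, and finish the study without either additional experiment.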